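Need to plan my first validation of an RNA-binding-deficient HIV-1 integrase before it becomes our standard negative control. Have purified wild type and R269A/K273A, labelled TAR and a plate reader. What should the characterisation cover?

I'd show that the mutant has lost RNA binding while remaining folded, normally assembled and catalytically competent, and test binding to the host protein INI1/SMARCB1, which needs the same residues. First check both preps by SDS-PAGE and A260/A280. A ratio near 0.6 is clean, whereas much above 0.7 suggests bound nucleic acid and calls for nuclease and a 1 M salt wash.

Assuming your TAR is fluorescent, measure binding by anisotropy. Heat and snap-cool the RNA, hold it at 5 nM, and titrate protein from about 1 nM to 5 µM. Start with 20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT and 0.01% Tween-20 in black low-binding plates, reading after 30 minutes. Match salt across wells, since integrase storage buffer can itself suppress binding. Run three independent titrations, include unlabelled TAR competition, and report a lower limit for Kd if the mutant never saturates. A gel shift makes a good cross-check, or an alternative for biotinylated TAR.

Then compare folding by thermal shift or circular dichroism, oligomeric state by size exclusion, and activity by 3′ processing or strand transfer. These residues can also contribute to DNA contacts, so measure DNA binding too. For INI1, compare both proteins by pull-down with His-SUMO-INI1 residues 183 to 304, expecting weaker binding by the mutant.

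I'd adopt it as a negative control for binding if two independent preps are well behaved and give near-background signal where wild type is about 80% saturated. If it also loses INI1 binding, it cannot assign a phenotype such as abnormal cores to RNA alone.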